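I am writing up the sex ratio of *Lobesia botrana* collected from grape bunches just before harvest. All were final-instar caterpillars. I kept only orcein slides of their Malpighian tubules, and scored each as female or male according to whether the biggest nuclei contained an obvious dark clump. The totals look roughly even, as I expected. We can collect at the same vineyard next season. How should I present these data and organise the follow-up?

Present a range, because your negatives are not established males. The clump is W chromatin, which can become minute or disappear in the largest nuclei of final-instar *L. botrana* females. An even ratio does not validate the calls.

**For the existing slides,** reread many nuclei per caterpillar and count any consistent body as female, however small. Search smaller nuclei too, although this fallback is untested. Label everything still negative as undetermined.

**For the report,** give F/N to (F+U)/N, where F counts females, U undetermined animals and N everyone. The upper limit will be 100%, so these slides supply only a minimum female fraction. Dropping the undetermined animals would discard all the males.

**For next season,** collect around the third instar, when the body is clear. Use brief Carnoy fixation and 1.5% lactic acetic orcein, and trust absence once independently sexed females of that age reliably show the body. Whenever you collect older caterpillars, identify their testes or ovaries while you have them open.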